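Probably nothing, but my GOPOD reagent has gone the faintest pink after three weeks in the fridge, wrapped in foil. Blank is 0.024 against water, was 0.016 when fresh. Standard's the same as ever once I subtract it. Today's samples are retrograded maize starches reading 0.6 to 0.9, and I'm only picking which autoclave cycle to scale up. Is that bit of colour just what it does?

Yes, GOPOD slowly turns faintly pink in the fridge as a little of the dye forms on its own. A blank moving from 0.016 to 0.024 is trivial against readings of 0.6 to 0.9 and subtracts out anyway, and your unchanged standard shows the reagent is working. Run today's samples with the usual blank and standard, and pick your cycle.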